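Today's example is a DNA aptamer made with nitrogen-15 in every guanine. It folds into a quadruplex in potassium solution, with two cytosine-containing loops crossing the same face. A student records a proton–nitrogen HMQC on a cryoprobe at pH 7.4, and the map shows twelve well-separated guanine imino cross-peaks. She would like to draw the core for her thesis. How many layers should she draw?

If she draws three straight away, she may leave out an entire layer. Those cytosines could pair on top of an outer quartet. Near neutral pH, exchange between protonated and neutral pairs can broaden all four iminos underneath beyond detection. A nitrogen dimension separates overlapping peaks, but it cannot recover magnetization that decays during transfer. Chilling the tube is unreliable too, as the loop may keep moving even below zero.

What should she do? She should take that same folded sample through pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 at 25 °C, never reannealing it. The points below 6 matter most. She needs a proton spectrum beside each map, because HMQC volumes depend on relaxation. In the fullest one, she divides one conformer's Hoogsteen imino area by four times its average single-proton area. Then she traces each layer's H1–H8 NOE cycle.

Remember that this mechanism is an inference with little evidence on its generality. She must see the other peaks and the aromatic conformer ratios persist before applying her acidic count to pH 7.4.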